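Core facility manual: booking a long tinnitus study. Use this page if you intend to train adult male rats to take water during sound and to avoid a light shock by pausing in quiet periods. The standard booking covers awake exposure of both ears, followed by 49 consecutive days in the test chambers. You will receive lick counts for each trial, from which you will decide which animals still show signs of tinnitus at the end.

The important detail is that testing is daily, which is where continued mild shock is known to work.

1. Confirm an average of at most one lick per silent trial in each frequency band over four baseline sessions, to establish your cutoff.
2. After exposure, retain each rat's lowest effective current on at most half of silent licks, up to ten per session. Although removing it seems safer, many exposed rats keep licking under it while shams stay suppressed.
3. Book trained shams for identical settings and days, because cutoffs can fail. On limited evidence, shams exceed theirs in shock-free sessions a week or more apart.

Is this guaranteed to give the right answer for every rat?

No. Rats that turn negative may have recovered or relearned, and nobody has confirmed that positive rats hear tinnitus. Daily practice, rather than shock, might also be what keeps shams suppressed. The combination does work for tracking tinnitus-like licking, so keep both.

4. Classify in weeks five to seven, because nearly all exposed rats begin positive. Count any band consistently above the cutoff if shams stay within it. Otherwise, use the time-matched sham range.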